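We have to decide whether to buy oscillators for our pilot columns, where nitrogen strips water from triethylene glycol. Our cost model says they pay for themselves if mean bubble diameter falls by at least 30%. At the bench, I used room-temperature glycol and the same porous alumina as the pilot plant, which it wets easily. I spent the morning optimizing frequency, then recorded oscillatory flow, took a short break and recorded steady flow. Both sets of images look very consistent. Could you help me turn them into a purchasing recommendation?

Steady bubble size depends on whether the diffuser has already been oscillated. In viscous liquids that wet the pores, earlier pulsing can take roughly a quarter to a half off the diameter, and the change persists for around thirty minutes or perhaps until drying. Your steady images came after a morning of pulsing, so they may not represent columns that have never had an oscillator, however consistent they look.

That could reverse your decision. As a matter of arithmetic, if oscillation halves the diameter but your reference has already shrunk by a third, you will calculate only 25% and reject a worthwhile purchase. I would measure again before costing anything.

1. Empty the cell, then clean and dry it and the alumina. Refill and set up using steady nitrogen. Keep your chosen frequency, and shut off the line to the cell for any retuning.
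2. Collect the complete steady reference as soon as sizes stop changing. Give it about as much time as the oscillatory stage, and fit its trend.
3. Only now admit oscillating gas. Restore the same average outlet flow, let the bubbles stabilize and collect all those images.
4. If possible, follow with an hour or more of timed steady recordings. Keep these apart from the reference and its trend.
5. Call the number-mean diameters from these three stages S, O and P. Enter 1 − O/S in your cost model, provided S − O clearly outweighs the extrapolated trend. List 1 − P/S separately as carryover, and regard it as gone only when the mean and histogram both match the reference within its scatter.
6. Repeat from a cleaned, dried cell and diffuser, verifying that S comes back. Recommend buying if the independent runs clear 30% by more than their uncertainty.

This behavior has little documentation and may differ in glycol or in a vented column. An extra fill run only on steady gas will show whether bubbles shrink with time anyway.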